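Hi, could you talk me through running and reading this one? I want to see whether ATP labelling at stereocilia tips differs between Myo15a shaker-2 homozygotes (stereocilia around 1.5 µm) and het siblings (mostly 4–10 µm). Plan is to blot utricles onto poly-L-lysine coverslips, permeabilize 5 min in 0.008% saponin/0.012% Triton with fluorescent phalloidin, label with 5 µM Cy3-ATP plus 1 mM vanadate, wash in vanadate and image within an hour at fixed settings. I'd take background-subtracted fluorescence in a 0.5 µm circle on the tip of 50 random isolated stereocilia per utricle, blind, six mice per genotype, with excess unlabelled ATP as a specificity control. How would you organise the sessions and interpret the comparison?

Let's first ask whether labelling could favour short stereocilia. With nucleotide diffusing at roughly 100 µm²/s, even a 10 µm shaft equilibrates in about a second, against minutes of permeabilization. A 50 µL drop holds about 10¹⁴ Cy3-ATP molecules, against perhaps 10⁹ myosin sites in the blotted stereocilia. Neither access nor depletion should separate our genotypes.

Next we draw the 1.5 µm mutant stereocilium. Our circle reaches 0.25 µm from its centre and optical blur adds roughly 0.3 µm, so basal label over a micron away contributes little. Some shaft signal enters in both genotypes and could matter if their widths differ, so we record phalloidin width and an adjacent shaft reading. We identify the tip as the blunt end opposite the taper, using phalloidin alone, and log ambiguous cases.

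Then there is the clock. Vanadate traps nucleotide on myosins, but retention varies between motors. If the half-life were an hour, a 30-minute imaging offset would lose about 30%, whereas five minutes would lose about 6%. Matching delays makes this minor, and plotting intensity against time since washing will reveal any decay.

So we can run the comparison as planned. We put a mutant and a het sibling in each session with shared reagents, stagger labelling to match delays, alternate their order, and include competition coverslips for both. Length reveals genotype, so we place circles with Cy3 hidden. We subtract each genotype's competition-resistant signal and compare the six mouse means per group, accounting for session. Lower mutant labelling is likeliest, since shaker-2 MYO15A fails to accumulate at tips. We would read that as less retained ATP-derived label per tip, without assigning it all to MYO15A, because other nucleotide-binding proteins contribute and may change in stunted stereocilia.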